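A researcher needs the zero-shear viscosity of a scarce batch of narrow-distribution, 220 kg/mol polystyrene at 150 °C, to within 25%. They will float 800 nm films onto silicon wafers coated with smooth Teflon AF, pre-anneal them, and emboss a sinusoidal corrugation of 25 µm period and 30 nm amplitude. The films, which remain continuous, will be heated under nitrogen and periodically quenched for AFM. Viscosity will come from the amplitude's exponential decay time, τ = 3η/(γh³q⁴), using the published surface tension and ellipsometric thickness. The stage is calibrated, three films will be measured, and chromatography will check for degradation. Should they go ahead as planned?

The geometry can be checked first. The wavenumber is 0.25 per micrometre, so qh is 0.20 and the lubrication approximation costs less than ten percent. The amplitude is under four percent of the thickness, which justifies a linear, single-exponential treatment. At 800 nm, van der Waals forces are negligible beside capillary pressure, and the film is far too thick for confinement to alter the viscosity.

Elasticity could matter if levelling competed with chain relaxation. Taking a surface tension near 30 mN/m and a viscosity of order a million pascal seconds gives a decay time of about fourteen hours. Entanglements should relax within minutes, and the driving stress is only tens of pascals. The flow should therefore be in the zero-shear regime, with brief quenches contributing little timing error.

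The remaining assumption is the factor of three, which requires the melt to be stationary at the substrate. Smooth Teflon AF adsorbs polystyrene very weakly, and these chains are roughly a dozen entanglement lengths long. Their bulk viscosity is high while their interfacial friction can stay low, making slip lengths of hundreds of nanometres or more plausible. For modest slip length b, decay accelerates by 1 + 3b/h. Just 90 nm would make the inferred viscosity 25% too low, and 800 nm would make it roughly fourfold too low. The decay would still be exponential, three matching films would agree, and chromatography would show intact chains. Film continuity does not establish a stationary boundary either.

They should change the substrate before spending the polymer. Float the films onto clean silicon with its native oxide and pre-anneal them there, so that adsorbed chains anchor the melt and suppress slip. Films this thick should remain continuous over the measurement, and the embossing and analysis can stay as planned. The size of the error on Teflon AF is uncertain, but I think it likely to exceed the tolerance, while silicon gives a good prospect of meeting it.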